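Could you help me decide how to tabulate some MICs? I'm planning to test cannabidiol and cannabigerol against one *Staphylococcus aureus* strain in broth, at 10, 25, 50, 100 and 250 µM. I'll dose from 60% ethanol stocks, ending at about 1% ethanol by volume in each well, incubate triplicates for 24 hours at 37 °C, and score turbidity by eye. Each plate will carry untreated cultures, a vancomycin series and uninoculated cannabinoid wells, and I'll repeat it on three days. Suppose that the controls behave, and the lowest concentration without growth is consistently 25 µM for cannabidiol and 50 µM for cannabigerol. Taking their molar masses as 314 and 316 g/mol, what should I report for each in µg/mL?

Let's follow the cannabinoid from stock to well. It arrives with ethanol, so could the solvent be stopping growth? We would need several percent to suppress *S. aureus* visibly for 24 hours, and we have about 1%. With the same ethanol in every dosed well, growth at 10 µM also shows that the solvent alone is insufficient.

Once in broth, some of these greasy molecules may stick to plastic, bind broth components or oxidize, and the highest doses may precipitate. The uninoculated wells would reveal misleading cloudiness. Losses could lower the free concentration, but an MIC conventionally describes the amount added under the stated conditions, so we make no correction.

Finally, we convert by multiplying micromolar concentration by molar mass and dividing by 1,000. That gives 25 × 314 / 1,000 = 7.85 for cannabidiol and 50 × 316 / 1,000 = 15.8 for cannabigerol.

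We can report **7.9 µg/mL (25 µM) for cannabidiol and 15.8 µg/mL (50 µM) for cannabigerol**. In a footnote, we give the medium, the 1% ethanol and the concentrations tested, noting that growth occurred at the next steps down, 3.1 and 7.9 µg/mL respectively.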